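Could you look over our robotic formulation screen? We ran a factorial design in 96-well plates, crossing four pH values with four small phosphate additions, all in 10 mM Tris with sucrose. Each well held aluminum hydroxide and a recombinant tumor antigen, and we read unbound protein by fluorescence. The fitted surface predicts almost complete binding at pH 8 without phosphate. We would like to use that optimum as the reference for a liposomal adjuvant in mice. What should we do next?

Add a salt-containing candidate before fixing the reference. Your design never approached physiological ionic strength, and its readout cannot rank potency. Low-salt alum can bind nearly everything yet immunize weakly, which would flatter the liposomes.

1. Calculate I = ½Σcz² from each ion's final concentration c and charge z, allowing for the alum stock. Your optimum comes to only about 5 mM.
2. Prepare it again with 140 mM final NaCl. PBS is an alternative, although phosphate competes for binding.
3. Recheck adsorption and conformational epitopes. Binding of 70–80% is acceptable.
4. Fix mixing and holding times, and check that settling is consistent.
5. Immunize at constant aluminum with three antigen doses spanning a hundredfold range. Choose by antibody response, ideally with a functional assay.
6. Include antigen alone, and compare adjuvants after each injection.

Evidence for the salt effect is narrow, so keep your current optimum as an arm to test it with this protein. If you can afford only one alum arm, use Tris–sucrose with NaCl.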